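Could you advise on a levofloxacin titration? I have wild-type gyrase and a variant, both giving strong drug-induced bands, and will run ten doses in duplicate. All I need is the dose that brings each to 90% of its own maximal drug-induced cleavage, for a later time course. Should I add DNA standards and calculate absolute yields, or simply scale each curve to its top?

Scaling each curve to itself discards its height, which matters whenever the conclusion depends on how much response there is. In sensitivity testing it does: a variant can resist a poison because maximal cleavage has collapsed, although its catalytic IC50 is normal and its half-maximal cleavage concentration (CC50) is lower. That verdict requires baseline-subtracted plateaus.

Your two plateaus may well differ, but you want a fraction of each enzyme's own maximum. Multiplying a curve by any constant leaves that dose where it was, and your bands are strong enough to fit.

Take the simpler route. Titrate to saturation, subtract the drug-free signal, scale to the top, and fit CC50 and the Hill slope h. Your dose is CC50 × 9^(1/h), or nine times CC50 when h is one.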